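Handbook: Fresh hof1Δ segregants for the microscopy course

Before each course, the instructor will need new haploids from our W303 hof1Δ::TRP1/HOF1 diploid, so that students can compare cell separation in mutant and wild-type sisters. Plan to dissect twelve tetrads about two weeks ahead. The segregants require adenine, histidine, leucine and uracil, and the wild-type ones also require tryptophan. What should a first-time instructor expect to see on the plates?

Each tetrad supplies two mutant spores, but whether they become colonies depends on the medium.

1. Dissect directly onto synthetic medium with 2% glucose and all five supplements. Most mutant spores grow there, whereas on routine YPD they can all die, even at 25 °C.
2. Incubate at 25 °C for up to a week, because mutants fail at 30 °C even on synthetic plates.
3. Expect mutant colonies to be smaller than their sisters, and confirm them by growth without tryptophan.
4. Mutants grow extremely slowly on YPD, so keep them on synthetic medium at 25 °C until class.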